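Check IRE1α when inhibiting PERK with GSK2606414

In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK phosphorylation from 24 to 72 hours after infection, but it also partially lowers IRE1α phosphorylation at 48 and 72 hours. IRE1α is spared at 24 hours, so an early or PERK-only validation misses the effect. In work on the unfolded protein response, it is therefore unsafe to validate the drug at one time point and then attribute all its effects to PERK. Titration has not separated the two effects, though that rests on a single dose series.

Blot phosphorylated and total IRE1α alongside PERK at every time point where you measure a phenotype. Start with 1 μM drug, include time-matched DMSO and mock-infected controls, and confirm viability. Lyse in 4% SDS, 125 mM Tris pH 6.8, with protease and phosphatase inhibitors. Read PERK phosphorylation by its band shift. Using low exposures, normalize phospho-IRE1α to total IRE1α and then to the time-matched DMSO mock, and compare drug with vehicle across three independent repeats. These blots show when the confound is present, but they do not remove it.

Do not substitute ATF4 or spliced XBP1 for the sensors. In these infected cells, even without drug, ATF4 is undetectable by 48 hours and XBP1 splicing declines after 24 hours, while PERK and IRE1α stay phosphorylated. A weak late signal from either marker therefore does not demonstrate inhibition.

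Why the drug lowers phospho-IRE1α is unknown. It could act off target, or PERK signaling could help sustain late IRE1α phosphorylation. Blotting both sensors detects the change in either case.

The effect is established in A549 cells infected with Zika strain PE243 and treated with 1 μM drug. Other cells, viruses, PERK inhibitors and prolonged chemical stress are untested, so treat selectivity there as an open question. In a different system, compare both sensors with drug and vehicle at your latest phenotype time point, where blocked PERK with unchanged phospho-IRE1α makes this confound unlikely at that time. If phospho-IRE1α falls, check earlier times and try the drug in PERK-null cells, where a drug-induced drop indicates off-target action.

By default, blot both sensors at every time point you interpret. Reserve attribution to PERK for times when PERK is blocked and IRE1α is spared, and report phenotypes at times when both fall as effects of a treatment that lowers both PERK and IRE1α phosphorylation.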